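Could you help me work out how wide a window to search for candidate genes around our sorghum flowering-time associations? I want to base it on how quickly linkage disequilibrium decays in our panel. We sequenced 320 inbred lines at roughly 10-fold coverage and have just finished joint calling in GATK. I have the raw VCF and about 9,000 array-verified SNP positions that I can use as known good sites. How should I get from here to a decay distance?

A verified SNP can still be badly measured by your reads. Trusting such sites during variant recalibration distorts the model and lowers its high-sensitivity cutoff. The false SNPs admitted make linkage disequilibrium appear to decay faster, so your windows could miss genes.

First, take your VCF's records at the array positions and reject any showing QD < 2, FS > 60, MQ < 40 or SOR > 3. Make the rest VariantRecalibrator's training and truth set, and recalibrate all raw calls at 99.9% sensitivity. Then estimate decay from the passing SNPs and size your windows.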